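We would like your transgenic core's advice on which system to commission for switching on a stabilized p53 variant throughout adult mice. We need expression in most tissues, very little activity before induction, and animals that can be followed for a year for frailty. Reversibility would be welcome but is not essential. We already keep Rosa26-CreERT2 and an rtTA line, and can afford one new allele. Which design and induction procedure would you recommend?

We would commission a Cre-switchable knock-in at the endogenous Trp53 locus and use your Rosa26-CreERT2. A floxed wild-type cDNA cassette with a strong polyadenylation signal supplies normal p53 until excision brings the variant into use. This preserves native transcriptional control, whereas a conventional lox-stop-lox allele is null until recombined, adding tumor risk to your frailty study. Validate normal p53 expression before expanding the line.

Induce at 10 to 12 weeks with subcutaneous tamoxifen in corn oil (20 mg/mL), giving mice over 20 g 3 mg once, then 2 mg daily for three days. With p53 primed, intraperitoneal dosing may severely injure the gut in mutants alone, making a survivable genotype look lethal. Score frailty beforehand, then monthly after a four-week washout, recording hernias separately since tamoxifen can cause them in males. Include tamoxifen-treated Cre-only and allele-only controls, plus separately housed uninduced mice to measure leak.

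Your variant's tolerance is uncertain, so pilot a few animals with daily weights, gut histology at days 5 and 10, and blood counts at two weeks, since active p53 can damage gut and marrow whichever route you use. Measure recombination across tissues at two weeks and three months. Expect weak recombination in brain, and watch for unrecombined cells taking over renewing tissues, which may call for repeat dosing.

Choose a tetracycline-responsive variant at Col1a1 instead if reversibility or overexpression becomes essential, provided your rtTA is broadly expressed. Doxycycline chow at 625 mg/kg is a usual starting point, but basal leak, uneven expression and silencing during a year of dosing make this our second choice.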